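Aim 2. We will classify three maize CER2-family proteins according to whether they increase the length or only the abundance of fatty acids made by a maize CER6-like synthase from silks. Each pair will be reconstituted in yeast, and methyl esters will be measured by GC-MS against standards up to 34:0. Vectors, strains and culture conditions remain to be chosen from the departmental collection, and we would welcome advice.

Review: One of your two categories is defined by what is not seen. Such a category collects both the proteins that lack an ability and those that were tested where they could not display it. The details you have left open may therefore do the classifying for you. The customary choice, GAL1 induction for 48 hours, gives maize pairs more product but nothing past yeast's native 28:0, so all three could land under "abundance only" by mistake.

Please specify the regime, because pairs that stop there on galactose can reach 30:0 under constitutive expression. Write in GPD (TDH3) promoters on high-copy plasmids, selective glucose medium, and 72 hours at 30°C. The decisive ingredient has not been identified, so adopt the whole package. Choose a wild-type diploid with its elongase intact, as haploids lacking ELO3 can fail to show extension even with GPD. Include empty-vector and both single-gene controls, score amount and length separately, and confirm in a second diploid. Then rename the second category "no extension detected in the regimes and hosts tested".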